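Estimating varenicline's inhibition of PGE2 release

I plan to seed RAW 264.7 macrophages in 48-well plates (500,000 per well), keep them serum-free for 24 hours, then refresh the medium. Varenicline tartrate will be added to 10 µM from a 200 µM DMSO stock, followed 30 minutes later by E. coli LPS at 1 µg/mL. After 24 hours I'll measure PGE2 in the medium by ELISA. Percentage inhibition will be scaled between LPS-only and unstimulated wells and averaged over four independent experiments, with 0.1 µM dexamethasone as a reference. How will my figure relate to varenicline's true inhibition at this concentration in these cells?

Reaching 10 µM from a 200 µM stock is a twentyfold dilution, so the varenicline wells will contain 5% DMSO, roughly 0.7 M, throughout the stimulation. As described, the LPS-only and unstimulated wells contain none, and any solvent effect will be credited to the drug.

At a customary 0.1%, DMSO would probably matter little. This is fifty times that level. At percent concentrations, DMSO dampens LPS-driven inflammatory responses, including PGE2 production, and 5% for 24 hours also imposes substantial osmotic and membrane stress. Cells already deprived of serum for a day are likely to lose viability, leaving fewer to make PGE2. Injury could release some arachidonate and push the other way, but high PGE2 output depends on living cells inducing COX-2, so net suppression is more likely. That suppression could easily equal or exceed varenicline's own effect. Dexamethasone would show that the assay detects inhibition, but could not separate drug from solvent.

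The figure will most likely overestimate varenicline's true inhibition, and could be large even if the drug does nothing. A matched 5% vehicle control would expose the artefact, but would still leave a comparison in damaged cells. Varenicline tartrate is water-soluble, so the simplest remedy is a stock in water or medium. Alternatively, a 10 mM DMSO stock gives 0.1% final solvent. The vehicle should be matched in every well, including the dexamethasone wells, with inhibition calculated against LPS plus vehicle and viability checked at harvest.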